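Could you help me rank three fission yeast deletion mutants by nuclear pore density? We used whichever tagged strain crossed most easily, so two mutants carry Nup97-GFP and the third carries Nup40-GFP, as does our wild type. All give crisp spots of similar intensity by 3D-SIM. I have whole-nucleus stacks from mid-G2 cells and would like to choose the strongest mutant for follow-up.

Your counts arise when software picks out resolvable spots from one labeled protein, so they reflect the marker as well as the pores. Different nucleoporins yield reproducibly different totals, and neither similar intensity nor membership of one subcomplex guarantees agreement. Your ranking could therefore partly reflect which cross was easiest.

First, obtain a wild type carrying Nup97-GFP and measure it over independent replicates beside your Nup40-GFP wild type. Marker offsets have been examined only narrowly, so this is how you learn yours.

Next, put Nup97-GFP into the third mutant so that the whole ranking rests on one label. Include the matching wild type whenever you image, and keep your mid-G2 selection and detection settings constant.

For each nucleus, calculate count divided by convex hull area, then divide by the control's mean density from that experiment. Rank the mutants on these ratios across replicates.

Before committing to a candidate, examine its background-subtracted nuclear fluorescence per area in unreconstructed images. If that holds steady while spot density falls, its pores may be clustering.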